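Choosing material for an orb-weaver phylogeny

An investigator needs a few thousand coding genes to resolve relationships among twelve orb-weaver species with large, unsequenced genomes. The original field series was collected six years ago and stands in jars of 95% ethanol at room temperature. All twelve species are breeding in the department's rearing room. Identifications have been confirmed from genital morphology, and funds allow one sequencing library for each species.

When preserved spiders are the only material available, it is a costly mistake to assume that their RNA is gone. Whole-body TRIzol extraction and amplified cDNA sequencing can then save seasons of recollecting. Here, however, every species is alive in the building, so ordinary transcriptome sequencing of fresh tissue is the right choice. Snap-freeze an individual from each colony, extract its RNA, and prepare standard mRNA libraries. Assemble the reads, remove feeder-insect and microbial transcripts, and align single-copy orthologs for the tree. The jars can remain intact as vouchers.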